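Turning an activity down can leave enough to spoil a negative control. In cultured cells, the inhibitor LDN-193189 erases a signal triggered by the growth factor BMP, yet leaves part of the same signal when TGF-β triggers it. Possibly the inhibited receptor still presents its target proteins to an active neighbouring receptor.

In E. coli, cutting the precursor supply for a surface sugar ought to stop potassium leakage caused by colicin N, a protein that needs that sugar. Leakage stays nearly normal, perhaps because a little sugar remains. Neither control is the blank it seems.

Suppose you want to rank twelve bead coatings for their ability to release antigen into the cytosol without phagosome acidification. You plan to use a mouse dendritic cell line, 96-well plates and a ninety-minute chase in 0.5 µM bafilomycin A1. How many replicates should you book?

Every replicate would inherit the assumption that one treatment removes its target activity entirely. Any remainder biases all repeats alike. Like the lingering signal or sugar, slight acidity could keep a response going, and acid-dependent coatings could top your ranking reproducibly.

Dendritic cells can still acidify a little at this dose, which is probably why escape can continue although ammonium chloride stops it. Experience differs among labs, so book a pilot first. Compare vehicle, bafilomycin and ammonium chloride, following pHrodo beads for the full ninety minutes and using the least base that keeps their signal level. Measure escape under all three conditions, and set replicate numbers from that variation. If you screen with bafilomycin alone, describe hits at most as not requiring strong acidification.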